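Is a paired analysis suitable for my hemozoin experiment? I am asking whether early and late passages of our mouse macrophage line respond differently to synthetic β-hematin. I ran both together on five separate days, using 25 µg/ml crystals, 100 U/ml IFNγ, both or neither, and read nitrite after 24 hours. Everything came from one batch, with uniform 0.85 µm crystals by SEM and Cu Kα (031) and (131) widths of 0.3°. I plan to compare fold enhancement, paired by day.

Yes, your plan fits the question. The material becomes a concern in these assays when hurried acid addition, lack of stirring or hotter annealing produces clumped nanocrystals. Per unit mass, those can stimulate a mouse macrophage line more than parasite-sized crystals do, giving around threefold rather than twofold enhancement at 50 µg/ml. Your SEM dimensions and diffraction widths rule that out, so you have no reason to remake the batch or adjust the readings.

For each passage group on each day, average the technical replicates and divide blank-corrected nitrite with both stimuli by nitrite with IFNγ only. Take logarithms of those ratios and compare early with late passages using a paired test. Back-transform the mean difference and its confidence interval to show the relative enhancement. Show the underlying concentrations too, so readers can see whether the IFNγ baseline shifted and whether crystals alone stayed at background.

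Describe the outcome as a response to synthetic β-hematin. Extending it to natural pigment would take a direct comparison at equal heme doses, but your passage question can be answered with the data you have.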